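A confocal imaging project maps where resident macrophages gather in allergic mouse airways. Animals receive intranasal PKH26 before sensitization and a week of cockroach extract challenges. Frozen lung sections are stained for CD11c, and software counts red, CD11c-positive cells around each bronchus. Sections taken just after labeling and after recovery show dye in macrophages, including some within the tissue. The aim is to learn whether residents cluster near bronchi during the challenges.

Dendritic cells also express CD11c, so the count equals labeled macrophages plus labeled dendritic cells. The second term can rise during challenge and then vanish, leaving baseline, saline and recovery sections clean. It must therefore be measured in allergen-exposed lungs mid-challenge, especially as its size is poorly established.

Sample two challenge days, distinguish the cells with CD64 and MerTK, and count red dendritic cells against saline and undyed allergic controls. Unlabeled monocytes and granulocytes cannot substitute. Interstitial macrophages may belong to the first term, so measure their starting labeling too.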